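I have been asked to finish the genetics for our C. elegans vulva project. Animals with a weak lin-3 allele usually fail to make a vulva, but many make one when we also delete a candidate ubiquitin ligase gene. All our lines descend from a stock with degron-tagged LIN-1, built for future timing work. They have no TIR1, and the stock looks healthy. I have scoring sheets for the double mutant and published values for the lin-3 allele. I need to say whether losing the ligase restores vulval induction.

Data like these arise when a lab builds everything in one convenient stock and stops counting its tag as part of the genotype. Yet a degron can lower a protein without auxin or TIR1. LIN-1 restrains vulval fates downstream of LIN-3, so a shortage that normal worms tolerate could rescue worms with a weak signal. Sharing the tag would not cancel that, and comparison with published values would hand the ligase all the credit. I will treat the tag as a third mutation.

My first crosses will give me the lin-3 single mutant with the tag and the double mutant without it, since those are the most informative. I will then complete the set of wild type, each single and the double, all in tagged and untagged versions.

Meanwhile, I will blot stage-matched larvae, without auxin, using an antibody to LIN-1 itself. An anti-tag antibody would miss my untagged reference. Losses can reach roughly tenfold, although that figure rests on one yeast protein and many tags do no harm.

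For each background, I will subtract the fraction of lin-3 singles with a vulva from the fraction of doubles with one, taking uncertainty from independently grown populations. If rescue survives removal of the tag, I can credit the ligase deletion. If the tagged single is already rescued, the tag is a suppressor. If both changes are needed, I will call the effect joint. To test dosage, I will restore normal LIN-1 levels, which should undo the rescue, or try partial RNAi in untagged animals, which should mimic it.

An unrescued untagged double would not exclude the ligase, because its other substrates might accumulate and block induction separately. I would retest with any such route disabled. If protein levels and mutant phenotypes agree across backgrounds, I can read the genetics normally.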